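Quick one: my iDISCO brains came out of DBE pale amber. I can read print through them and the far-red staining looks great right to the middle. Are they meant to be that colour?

Yes, pale amber is normal for iDISCO brains, because fixed tissue takes on a tint when it's dehydrated and cleared. If you can read print through them and see staining right to the middle, the clearing has worked and there's nothing to change. The tint mainly absorbs blue and green light, so far-red is barely affected.

Go ahead and image them. Between sessions, keep them dark at room temperature in tightly capped glass or polypropylene tubes filled to the top with DBE, since air encourages oxidation and further browning.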